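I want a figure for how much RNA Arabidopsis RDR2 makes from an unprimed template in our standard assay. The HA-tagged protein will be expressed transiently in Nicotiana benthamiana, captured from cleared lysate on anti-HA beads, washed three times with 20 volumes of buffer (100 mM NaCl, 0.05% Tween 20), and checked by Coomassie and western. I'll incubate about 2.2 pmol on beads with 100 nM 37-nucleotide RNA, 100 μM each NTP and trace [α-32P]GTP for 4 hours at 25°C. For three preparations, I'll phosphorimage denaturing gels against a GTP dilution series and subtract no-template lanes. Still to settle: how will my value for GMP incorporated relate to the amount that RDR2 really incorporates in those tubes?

Your phosphorimager responds to 32P in RNA retained on the gel, whichever enzyme put it there. Because the α-phosphate stays with each incorporated GMP, the signal converts directly to moles, provided that you use the reaction's specific activity, including the 100 μM cold GTP, and expose the standards alongside the gel.

The main rival source is a leaf polymerase carried on the beads. If it copied your added RNA, the no-template subtraction wouldn't remove it, and Coomassie wouldn't exclude a trace of it. But to shift your figure appreciably, it would have to supply perhaps a fifth of the product in competition with 2.2 pmol of affinity-enriched RDR2. Host RNA-dependent polymerases are scarce, have no HA tag and face three large washes, so that is unlikely. Without active RDR2, I would expect nearly blank lanes, which a catalytic mutant would confirm. Labelling of co-purified RNA should largely disappear in your subtraction.

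Signal could also be lost if product stays on the beads or is degraded during the four hours. Washed beads should carry little nuclease, and heating the whole reaction in formamide and EDTA should release the RNA. Very short abortive products may be lost near the free GTP, but each contains little GMP.

I would expect your value to be close to RDR2's real template-dependent incorporation, perhaps slightly low through recovery losses. Integrate the whole product region, correct for the fraction loaded, and report it as pmol GMP incorporated in four hours under these conditions.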